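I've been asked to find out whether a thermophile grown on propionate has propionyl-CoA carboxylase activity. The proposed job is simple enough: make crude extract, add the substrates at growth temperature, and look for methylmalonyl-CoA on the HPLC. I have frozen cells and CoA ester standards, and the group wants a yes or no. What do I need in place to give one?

I should verify that methylmalonyl-CoA survives my assay before believing any negative. I'll put about 0.1 mM into hot mix lacking propionyl-CoA, with and without extract, and cold-quench portions at 0, 1, 5 and 10 minutes. Then I'll measure what remains, along with succinyl-CoA and free CoA. If both tubes lose it equally, the breakdown is chemical. If extract matters, I need to identify what forms.

My reason is that watching CoA compounds leaves any liberated acid uncounted. Hot Desulfurella acetivorans extract can give labeled free methylmalonate from [¹³C]bicarbonate with little thioester to show for it. That rests on sparse, qualitative evidence and might not extend to my cells. The product may hydrolyze quickly, or the enzyme may just be weak.

A clear, substrate-dependent peak will count as a yes. With good recovery and linearity in time and protein, I'll keep the HPLC assay. If the spike mainly becomes succinyl-CoA or succinate, I'll measure those. If it hydrolyzes or I need a lower detection limit, I'll try labeled methylmalonate by GC-MS first, without assuming it will do better.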